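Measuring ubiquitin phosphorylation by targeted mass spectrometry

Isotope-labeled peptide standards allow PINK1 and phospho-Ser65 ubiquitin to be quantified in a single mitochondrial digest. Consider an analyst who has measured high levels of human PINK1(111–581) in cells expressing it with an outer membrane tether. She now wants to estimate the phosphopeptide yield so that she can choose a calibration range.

The calibration should extend down to the detection limit. Scaling expected product to kinase abundance fails because tethered PINK1 may produce no detectable phospho-ubiquitin, even after depolarization, despite reportedly recruiting Parkin. Better predictors are delivery through the TOM complex, which tethering bypasses, and an intact predicted helix from Ile111 that packs against the C-terminal extension.

The supporting immunoblot evidence is limited, laboratories differ, and mass spectrometry might reveal weak activity. Check by measuring the tethered fragment beside its HSP60 presequence counterpart, wild type and kinase-inactive D384A, each with and without CCCP.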